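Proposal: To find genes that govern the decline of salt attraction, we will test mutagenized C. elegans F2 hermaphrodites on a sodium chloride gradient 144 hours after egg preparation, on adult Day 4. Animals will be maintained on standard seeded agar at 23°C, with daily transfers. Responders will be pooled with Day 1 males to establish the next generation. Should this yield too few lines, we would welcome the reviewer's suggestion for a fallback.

Review: A shortage of lines would have two possible meanings, because this design asks the same aged individual both to perform and to reproduce. Where identification comes after peak fertility, failure to propagate a variant looks just like failure to find one. Your responders will be almost out of self-sperm, and even with males some may contribute little. You might conclude that the mutagenesis was too weak and raise the dose, which would probably depress fertility further.

I would therefore work on offspring per responder. The treatment to try is, surprisingly, FUdR. Its familiar job is to stop progeny hatching, but when given briefly at the onset of adulthood and then removed, it can improve on the yield from late mating alone. No mechanism has been established, and the evidence is narrow enough that you should measure the benefit yourselves.

The exposure comes days before selection, so it needs a new cohort, and I would pilot it now. Put animals on 25 µM FUdR at 48 hours and wash them onto seeded, drug-free agar at 72 hours. Compare them with untreated wild type on Day 4, with and without males, scoring viable progeny and the proportion of fertile mothers. Size the screen from those figures, and pair the pulse with unmutagenized Day 1 males in each round.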